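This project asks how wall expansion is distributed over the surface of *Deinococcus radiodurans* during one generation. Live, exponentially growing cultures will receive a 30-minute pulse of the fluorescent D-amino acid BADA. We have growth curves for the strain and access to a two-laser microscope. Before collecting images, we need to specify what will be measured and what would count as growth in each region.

**Outcomes.** We will measure lengths of labeled and unlabeled wall. Intensity would mislead, because BADA marks the periphery while leaving even growing septa essentially unlabeled.

**Sampling.** Nile Red, at 15 µM for the pulse's final 15 minutes, will make septa visible. Separate aliquots will be imaged after washing and one doubling later. Each time point will comprise 40–50 symmetric, newly separated pairs lacking new ingrowth, drawn from independent cultures.

**Measurement.** Baseline values are one cell's fully green outer wall and its red-only septum. Final values are the green and red-only portions of a daughter pair's outer boundary, excluding the new septum. Arcs will come from ellipses fitted to the membrane signal, with green length obtained by subtracting unlabeled arcs from the perimeter.

**Inference.** Mann–Whitney tests will compare time points. A green gain supports peripheral expansion, and a red-only gain supports expansion of former septum. Both may occur.

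**Conditions.** We assume incorporated BADA stays put. Because the staining pattern has little replication, we will verify dark starting septa in the green channel alone, along with normal doubling after labeling.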